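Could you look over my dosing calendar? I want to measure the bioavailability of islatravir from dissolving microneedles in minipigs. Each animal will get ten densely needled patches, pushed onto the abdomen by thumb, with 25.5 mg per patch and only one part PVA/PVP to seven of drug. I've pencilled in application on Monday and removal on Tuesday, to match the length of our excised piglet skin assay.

Move removal to Wednesday, a full 48 hours after application, and leave a dressing over the patches until then. Excised skin flatters this formulation. On a living minipig, its heavily loaded, poorly soluble tips may still be dissolving after two days, and a Tuesday removal gives bioavailability below 1%.

By Wednesday most tips will have gone. Allow for wide differences between animals, from around 5% to 60% absorbed, with some 40% of the load still in the patches. Continue sampling through at least Saturday, and calculate bioavailability from dose-normalised plasma exposure relative to intravenous dosing.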